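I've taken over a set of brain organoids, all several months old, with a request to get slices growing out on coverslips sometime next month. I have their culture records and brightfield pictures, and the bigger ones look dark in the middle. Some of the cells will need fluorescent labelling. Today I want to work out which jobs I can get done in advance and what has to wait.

My first instinct is to slice now, relieve those centres and leave the pieces floating until they're wanted. But that risks the thing I most need, which is adhesion. Slices held for days can fail to stick to coated glass, while freshly cut ones can attach even from very old organoids. Perhaps the cut face heals over, though that is only a guess.

What does waiting cost me? I'll lose some core tissue, which tends to come away during cutting or soon afterwards. The living ring is enough. So the organoids stay whole, and I reserve a single day for slicing and plating, about five days before the outgrowth is due.

Two jobs belong beforehand. Viral labelling starts 48 hours early, on whole organoids, preferably small ones. It will reach cells near the rim, which is the part I'm keeping. The coverslips go into 0.1 mg/mL poly-D-lysine the night before, and then get rinsed and dried.

On the day itself, I mix equal volumes of laminin at 50 µg/mL and collagen IV at 100 µg/mL, coat for an hour at 37°C, and wash with saline. Matrigel would also do, but laminin alone would need a pilot. I mount the organoids in 3% low-melt agarose and take 200–250 µm slices in ice-cold buffered saline. I rest them in the incubator for 1–3 hours, no longer. I pick good rims, hollow or not, move them onto glass with a wide-bore tip, and ease the medium in.

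Two days later I feed them and check that they're anchored. By about four days I expect emerging cells and processes, which I'll stain to separate neurons from astrocytes. If I find floaters, time since cutting is my first suspect.

The evidence here is thin and gives no firm deadline. Should I ever want a longer gap, I'll split a batch and compare it with same-day plating first.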